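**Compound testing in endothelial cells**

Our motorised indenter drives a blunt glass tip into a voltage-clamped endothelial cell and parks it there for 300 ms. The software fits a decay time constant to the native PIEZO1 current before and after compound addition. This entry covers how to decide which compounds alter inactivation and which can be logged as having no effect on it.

1. **Send apparent negatives to cell-attached pressure clamp too.** Force drops as a cell relaxes beneath a parked tip. The resulting deactivation probably keeps decay fast even when a drug greatly weakens inactivation, and extra replicates cannot correct this.
2. **Hold patches at −60 mV in a high-potassium bath.** The bath zeroes the resting potential, making patch voltage known.
3. **Step suction for 500 ms, in 5 mmHg increments to −80 mmHg.** Allow ten seconds between steps and precede each with one second at +5 mmHg to aid recovery.
4. **Average peak/end current over three near-saturating pressures.** Choose these from each treatment's pressure-response curve, because drugs can shift sensitivity. A ratio below vehicle suggests weaker inactivation.
5. **Measure availability, because patches also adapt.** Divide the −60 mmHg peak immediately after 500 ms at −20 mmHg by the rested peak. Inactivated channels resist reopening.
6. **Log "no effect under suction" only if both ratios match vehicle.**

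Laboratories disagree on how much indentation hides, so check our rig by running a known inactivation-slowing treatment through both assays.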